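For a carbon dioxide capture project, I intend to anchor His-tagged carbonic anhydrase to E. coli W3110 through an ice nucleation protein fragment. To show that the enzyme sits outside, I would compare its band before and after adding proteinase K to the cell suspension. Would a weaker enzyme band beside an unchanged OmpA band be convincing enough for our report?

No, you also need a soluble periplasmic reference. With nanobody-autotransporter fusions in E. coli MC1061, digestion can spare OmpA while taking almost half of SurA. That gap is not established for your anchor and strain, so begin by checking it.

Prepare digested and buffer-only samples from one culture, quench with PMSF, and blot both for His, OmpA and SurA. Compare the percentage of each that disappears. Put surface localization in the report only if the enzyme's loss plainly surpasses SurA's and anti-His labels unpermeabilized cells.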